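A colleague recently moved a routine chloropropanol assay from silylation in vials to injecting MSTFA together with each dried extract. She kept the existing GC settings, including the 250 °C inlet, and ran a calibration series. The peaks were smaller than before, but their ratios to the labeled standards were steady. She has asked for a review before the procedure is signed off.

Try the inlet near 100 °C before signing off. At 250 °C, well above MSTFA's boiling point of roughly 130 °C, the reagent probably escapes with the reaction unfinished. Steady ratios cannot reveal that, since analyte and label fall together. Reports from other laboratories are mixed, so bracket 100 °C with replicate injections, comparing raw areas against an equal amount derivatized in a vial. Even the best fixed setting may deliver less than half. If the hardware allows, improve on it by heating from 60 to 250 °C at 2 °C/s during a two-minute splitless period.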